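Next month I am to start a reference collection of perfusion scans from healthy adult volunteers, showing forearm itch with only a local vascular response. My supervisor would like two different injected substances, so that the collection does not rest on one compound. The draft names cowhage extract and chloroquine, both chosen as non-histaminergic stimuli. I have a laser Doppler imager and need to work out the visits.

Both substances have to go, because each flares widely when injected. Being non-histaminergic does not guarantee a local response. Cowhage affects only about 1 cm² when delivered on spicules, but its injected extract flares across about ten times that area and causes pain more often. Mechano-insensitive C-fibres are needed for widespread flare, and the extract probably recruits some.

β-alanine and BAM8-22 will give my supervisor the two compounds. Each produces mild itch in about four of every five people without widespread flare. About two in three also feel mild pain, which belongs in the information sheet.

Before a visit, I will have β-alanine made up at 100 mM and BAM8-22 at 0.04 mg/mL, separately, in sterile synthetic interstitial fluid at pH 7.4. I will mark four volar forearm sites. Two are for these solutions, one is for vehicle to reveal what injecting does by itself, and one is for histamine to prove that my imager can see a flare.

With the scanner 30 cm away, I will capture a 4.5 × 4.8 cm baseline image. Then I will inject 50 µL intracutaneously and repeat the scan after 1.5 and 3.5 minutes. Every 10 seconds for 6 minutes, the volunteer will give one 0–10 score for itch and another for pain. Injections will be 10 minutes apart.

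Afterwards I will measure the area of raised perfusion, starting from a cutoff of about 1 cm². I will look individually at images slightly above it, since local responses can be that large and BAM8-22 can redden a small patch. Only trials with reported itch and a local response will enter the collection, described as covering the first 3.5 minutes.

If my supervisor still wants cowhage, I will add it on spicules, which itch about as reliably as the extract. Today I will rewrite the draft around β-alanine and BAM8-22.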